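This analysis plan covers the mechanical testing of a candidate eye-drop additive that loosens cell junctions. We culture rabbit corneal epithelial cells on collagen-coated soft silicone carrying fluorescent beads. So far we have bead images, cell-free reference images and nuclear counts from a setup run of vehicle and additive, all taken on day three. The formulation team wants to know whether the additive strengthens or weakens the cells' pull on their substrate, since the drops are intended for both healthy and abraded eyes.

Traction maps are computed from bead displacements, which reflect the state of the sheet as well as its treatment. Untreated epithelium can lose roughly two thirds of its traction between 80% coverage and closure. If treated cells hold an intermediate level throughout, they look weaker before closure and stronger afterward. Even perfectly matched groups can therefore give an answer that holds at only one coverage. Evidence for this reversal is narrow and its mechanism unproven, so we will test whether it occurs in corneal cells.

1. Most importantly, we will run four conditions together: vehicle and additive, each at about 80% coverage and fully closed. Nearly closed fields will never be pooled with closed ones. Cell pairs will not substitute for sheets.
2. A pilot will set seeding densities that reach these targets with equal culture time and exposure, allowing for any slowed growth. Intermediate coverages will locate where control traction changes.
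3. We will start with three gels per condition in three independent experiments, adding more if pilot variability requires it.
4. For each field, we will record coverage, cells per area and T = sqrt(mean(tx² + ty²)), where tx and ty are the traction components. We will use only cell-covered area and identical reconstruction settings.
5. After averaging by gel and then by experiment, we will calculate E = ln(T_additive / T_vehicle) at each coverage. We will report the interaction, E_closed − E_80%, with a confidence interval across experiments. Pooling coverages could cancel opposite effects.
6. We will plot absolute traction against coverage to see which group changes, and against cell density to check whether crowding could contribute.

If controls fall while treated cells stay level, with a narrow interval and a signal above noise, we will report that treated cells lack the drop at closure. Higher traction in closed sheets alone will not be called increased contractility.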